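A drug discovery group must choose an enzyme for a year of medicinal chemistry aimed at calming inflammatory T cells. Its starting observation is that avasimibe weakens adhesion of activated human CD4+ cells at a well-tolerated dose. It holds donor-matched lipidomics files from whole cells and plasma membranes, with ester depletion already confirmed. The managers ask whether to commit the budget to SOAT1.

The choice depends on which enzyme drives adhesion. Avasimibe also suppresses glucosylceramide synthase, so esters fall under either explanation. Slowing that synthase lowers hexosylceramide, H, and can raise ceramide, C. With membrane recovery r, we observe rH and rC, whose quotient cancels r. Therefore calculate, per donor,

R = (H/C)drug ÷ (H/C)vehicle.

Consistently finding R < 1 suggests suppression, but causation requires comparing adhesion under selective eliglustat and ester-matched pactimibe. The synthase inhibitor D-PDMP is too unselective for this. Pursue SOAT if pactimibe works with sphingolipids unchanged. If only eliglustat works, pursue the synthase.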